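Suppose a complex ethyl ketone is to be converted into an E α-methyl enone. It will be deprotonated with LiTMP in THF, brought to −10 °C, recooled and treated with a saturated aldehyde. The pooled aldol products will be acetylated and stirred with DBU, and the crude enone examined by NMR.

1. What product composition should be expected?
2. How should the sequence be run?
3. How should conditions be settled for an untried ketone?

1. A hasty prediction of pure E wrongly assumes that elimination makes everything converge. Enolizing above −30 °C gives roughly 3:1 E/Z.

2. Add the base at −78 °C and warm only to −50 °C, measured internally. This gives excellent E selectivity.

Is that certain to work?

Not for every ketone, since examples are few and the cause is unknown.

3. Run two small portions, identical except that one enolate warms above −30 °C. Take both through elimination and compare crude NMR ratios. If warming increases Z, keep every batch cold.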